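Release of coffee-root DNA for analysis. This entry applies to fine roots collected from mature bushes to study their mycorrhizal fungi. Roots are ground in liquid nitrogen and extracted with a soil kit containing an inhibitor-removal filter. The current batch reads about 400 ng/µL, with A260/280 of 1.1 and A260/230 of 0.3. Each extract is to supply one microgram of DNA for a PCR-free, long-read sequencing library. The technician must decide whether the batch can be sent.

1. Check the intended use. Poor ratios can wrongly condemn kit extracts meant for short, multicopy endpoint PCR, which needs little template and allows heavy dilution. This library needs a microgram of clean DNA, so the usual purity requirements apply.
2. Hold the batch and purify or re-extract it, because contaminants would enter library preparation with little dilution.
3. Measure the DNA by fluorescence, since contaminants inflate absorbance, and check fragment length.
4. Send it once it meets the facility's specifications, typically A260/280 near 1.8 and A260/230 near 2.0.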